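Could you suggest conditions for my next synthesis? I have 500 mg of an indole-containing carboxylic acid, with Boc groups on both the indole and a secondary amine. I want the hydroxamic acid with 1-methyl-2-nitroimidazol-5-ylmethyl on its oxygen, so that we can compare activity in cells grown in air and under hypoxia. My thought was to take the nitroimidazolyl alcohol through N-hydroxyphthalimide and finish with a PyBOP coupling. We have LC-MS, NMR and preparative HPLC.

I would turn that alcohol into its chloride and use it to alkylate your hydroxamic acid. Your proposed route depends on an unstable hydroxylamine, and it is not established that speed or cooling saves it. With your nitrogens protected, direct alkylation should mainly give the oxygen-linked product anyway.

Activate your acid for an hour in dry THF with 1.5 equivalents of carbonyldiimidazole, then add 2 equivalents of hydroxylamine hydrochloride. Isolate the hydroxamic acid after 18 hours.

Take a small portion into dry DMF at −5 °C and give it 20 minutes with 1.0–1.1 equivalents of sodium hydride. Follow with a matching amount of chloride and 18 hours at ambient temperature. The chloride is a potent alkylator, and hydride in DMF can run away, so stay small and never apply heat. I would hope for 70–85%, though that may not transfer to your scaffold.

Look for a 139 Da gain, an oxygen-bound methylene in the carbon spectrum, and no ferric chloride color. Then deprotect with trifluoroacetic acid and triisopropylsilane, purify, and exclude free drug by HPLC before dosing cells.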